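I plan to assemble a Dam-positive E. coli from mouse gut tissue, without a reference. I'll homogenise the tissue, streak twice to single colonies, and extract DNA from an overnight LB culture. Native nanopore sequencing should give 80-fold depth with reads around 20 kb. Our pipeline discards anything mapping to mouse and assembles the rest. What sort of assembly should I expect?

People usually worry about ribosomal operons breaking the assembly, but your 20 kb reads will easily span those roughly 5 kb repeats.

What caught my eye was "assembles the rest". A remainder misleads when something besides the target contributes heavily to it. In DNA taken straight from tissue, host repeats slip past alignment, swell the apparent depth and can turn into false plasmids. There you would also select reads bearing Dam 6-methyladenine.

However, that requires mouse DNA in the library, and two rounds of colony purification followed by growth in broth leave essentially none. Your reads are bacterial before the pipeline ever sees them, so the depth means what it says. Expect a chromosome in one or a few contigs, with plasmids, if present, generally as separate circles. Run the pipeline as it stands, with no methylation filter.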